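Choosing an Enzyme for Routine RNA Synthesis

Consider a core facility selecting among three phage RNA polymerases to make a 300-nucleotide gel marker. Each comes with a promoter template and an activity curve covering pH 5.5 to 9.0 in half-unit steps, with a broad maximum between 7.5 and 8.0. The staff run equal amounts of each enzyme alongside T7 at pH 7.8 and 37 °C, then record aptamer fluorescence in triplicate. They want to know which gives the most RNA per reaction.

A common buffer gives a fair comparison when it places every enzyme near its optimum. That condition can fail for polymerases newly taken from genome sequences. Some work best in a narrow band around pH 6.5, and testing only at neutrality or above can hide half or more of their output. Where the pH response is unknown, 6.5 belongs in the first experiment.

Here the supplied curves already cover that band, in steps fine enough to reveal a peak, and all three enzymes do best around the assay pH. The single-buffer comparison is appropriate, and further titration is unnecessary.

Calculate relative yield as (candidate mean − blank) ÷ (T7 mean − blank), and order the enzymes by this value. Treat differences comparable to the replicate scatter as unresolved. Next, transcribe the marker itself with the leading enzymes, quantify the purified RNA and examine it on a denaturing gel. Multiply the mass by the proportion that is full length, and adopt the enzyme that supplies the most intact marker.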